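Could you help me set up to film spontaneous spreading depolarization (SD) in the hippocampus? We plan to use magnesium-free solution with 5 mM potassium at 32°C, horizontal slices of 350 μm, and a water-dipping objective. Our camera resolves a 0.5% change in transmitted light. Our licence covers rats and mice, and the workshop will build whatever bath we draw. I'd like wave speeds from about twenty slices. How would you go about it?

Most people would ask whether the wave will be visible, but SD raises transmission by roughly 15%, far above your camera's limit.

The harder matter is that you will be waiting for the tissue to start something unprompted. A permissive medium only makes that possible. How often it happens can change greatly with the source of the tissue and its surroundings, so a yield quoted for a recipe may not survive a change of preparation.

Your objective commits you to submerged slices, which means that experience with rats in interface chambers won't carry over. Choose young rats for their excitability and you will film seizure-like events in about 75% of slices, with little or no SD, even with flow on both sides. Those events brighten the subfields almost together, so you would have no slow wave to measure.

Species and chamber largely settle the outcome in this solution, so use mice, and have the bath built to pass 5–7 mL/min above and below the slice. Expect SD in about 80% of slices that way, against 20% with flow above only, probably because of better oxygenation. Budget twenty-five slices and some spares, as these rates rest on one laboratory's experience. Keep CA3 in view, put a DC electrode there, and film for the whole hour. Accept as SD a shift of around −3 mV with a bright front moving at about 3–4 mm/min, and set the final cutoffs from your own recordings.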